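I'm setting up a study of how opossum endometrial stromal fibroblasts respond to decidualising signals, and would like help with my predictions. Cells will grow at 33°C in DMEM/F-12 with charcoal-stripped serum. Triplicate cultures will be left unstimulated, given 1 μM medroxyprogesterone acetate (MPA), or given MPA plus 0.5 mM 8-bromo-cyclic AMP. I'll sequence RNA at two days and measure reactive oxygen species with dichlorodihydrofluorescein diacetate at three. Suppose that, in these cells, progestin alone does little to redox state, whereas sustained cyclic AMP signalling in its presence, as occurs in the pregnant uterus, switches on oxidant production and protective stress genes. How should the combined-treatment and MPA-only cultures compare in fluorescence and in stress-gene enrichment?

Both treated groups receive the same MPA, medium and temperature, so the difference between them reflects adding the cyclic AMP stimulus. On your premise, MPA alone leaves redox state largely unchanged, while the combination turns on both oxidant production and the protective response.

Could a synthetic analogue cause stress that a natural ligand would not? For that to mislead you, the response would have to come from some unrelated toxicity, or from a pattern of signalling the cells never normally meet. However, 8-bromo-cyclic AMP activates the usual effectors, notably protein kinase A, and 0.5 mM is a conventional decidualising dose, set high because the compound enters cells poorly. Its persistence also suits the sustained signal you are modelling. Since you are supposing that this signalling itself produces oxidants in the uterus, using the analogue does not change the prediction.

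The timing fits as well. Two days allows stress transcripts to accumulate, and continued stimulation should keep oxidant production raised on day three. Induced antioxidant defences may moderate the signal, but are unlikely to erase it while production continues.

Expect the combined-treatment cultures to show higher dichlorofluorescein fluorescence per cell than the MPA-only cultures, with their upregulated genes enriched for oxidative-stress and protective responses, plausibly including FOXO targets such as SOD2. MPA-only cultures should stay close to unstimulated cells in fluorescence and show little or no stress-gene enrichment, even if some progesterone-responsive genes change.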